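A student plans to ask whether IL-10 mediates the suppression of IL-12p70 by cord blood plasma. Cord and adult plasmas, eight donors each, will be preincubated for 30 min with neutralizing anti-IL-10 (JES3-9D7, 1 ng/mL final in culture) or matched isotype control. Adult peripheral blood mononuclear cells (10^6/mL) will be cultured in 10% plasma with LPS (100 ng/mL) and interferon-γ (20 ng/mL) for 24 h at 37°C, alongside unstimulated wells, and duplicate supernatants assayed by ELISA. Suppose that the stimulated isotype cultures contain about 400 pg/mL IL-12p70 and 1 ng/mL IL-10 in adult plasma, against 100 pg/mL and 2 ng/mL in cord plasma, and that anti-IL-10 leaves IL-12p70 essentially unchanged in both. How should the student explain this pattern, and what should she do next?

I'll start with where the IL-10 comes from. Some may arrive in the plasma, diluted tenfold, but most is probably secreted by stimulated monocytes over the following hours. Preincubation only addresses the first pool, so the antibody must also cover everything made later.

Each IL-10 molecule can then bind antibody, bind a receptor and be consumed, or remain in the supernatant for the ELISA. The measured 2 ng/mL therefore understates total production. With a dimer of about 37 kDa, it represents roughly 54 pM, or 108 pM of subunits. IgG at 1 ng/mL is about 7 pM, offering 13 pM of binding sites.

Could that be enough? I would need to remove most of the IL-10, yet even perfect binding covers only about an eighth of the subunits in cord cultures and a quarter in adult cultures. Finite affinity makes this worse. The remainder keeps signalling and restraining IL-12p70 production. I also notice that the adult cultures did not respond, although blocking 1 ng/mL of IL-10 should normally raise their IL-12p70.

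I would explain the pattern as failed neutralization. Cord plasma suppresses IL-12p70 fourfold, but IL-10's role remains untested, and its higher concentration is only a correlation. She should repeat with antibody titrated around 1–10 µg/mL, or an IL-10 receptor blocker, with matched isotype, and confirm reversal of suppression by a few ng/mL of recombinant IL-10. Since both groups may rise, the test is whether the cord-to-adult ratio moves towards one. A gap persisting under verified blockade would implicate other factors.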